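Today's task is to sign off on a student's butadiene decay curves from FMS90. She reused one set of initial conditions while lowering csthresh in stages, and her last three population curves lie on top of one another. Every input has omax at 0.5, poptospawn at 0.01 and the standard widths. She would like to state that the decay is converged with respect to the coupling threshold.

Loosening a threshold until the curves settle is the normal check, and it fails when that threshold is omax. That number sets both the required parent-child overlap and the permitted overlap with existing functions, so either extreme can suppress spawning and delay decay. But her omax stayed at 0.5, inside the sensible 0.4–0.6 window. She varied only csthresh, which does converge as it falls. Her plateau means what she thinks it means, and I will approve the statement as written.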